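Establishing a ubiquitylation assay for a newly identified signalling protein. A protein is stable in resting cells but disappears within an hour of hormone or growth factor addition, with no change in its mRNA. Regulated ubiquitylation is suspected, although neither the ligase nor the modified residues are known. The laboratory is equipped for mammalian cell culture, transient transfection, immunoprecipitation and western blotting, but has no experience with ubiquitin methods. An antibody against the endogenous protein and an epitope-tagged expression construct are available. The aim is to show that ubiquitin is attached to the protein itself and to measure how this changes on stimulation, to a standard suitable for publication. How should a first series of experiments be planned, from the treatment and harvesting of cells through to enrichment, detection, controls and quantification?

I would immunoprecipitate the endogenous protein from denatured lysates and blot for ubiquitin, then confirm with a reciprocal pulldown. Denaturation removes binding partners, whose ubiquitin could otherwise be mistaken for your protein's.

First, establish the timing. Harvest at 0, 5, 15, 30 and 60 minutes after stimulation, with and without 10 µM MG132 added 30 to 60 minutes earlier. Confirm any rescue with 100 nM bortezomib. If neither works, try 100 nM bafilomycin A1 for lysosomal degradation. A cycloheximide chase at 50 µg/ml gives the half-life.

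Look for ubiquitylation without inhibitor first. Pretreatment with proteasome or p97/VCP inhibitors can suppress an induced smear, probably by depleting free ubiquitin before the stimulus arrives. This varies between systems, so if you need MG132, compare pretreatment with addition at stimulation, and rely on either only if it beats stimulus alone.

For the assay, compare vehicle, stimulus, inhibitor and both, harvesting just as loss begins. Use one 10 cm dish per condition. Lyse in 1% SDS, heat immediately at 95°C for ten minutes, sonicate, and dilute tenfold into cold 1% Triton buffer with protease inhibitors and 20 mM fresh N-ethylmaleimide to block deubiquitylases. Clarify, save some input, and immunoprecipitate about 1 mg with 2 to 4 µg antibody. If the antibody fails after denaturation, use the tagged construct at low expression, checking that it still degrades.

Run a 4 to 12% gel, wet transfer, and keep the top of the membrane. Probe for ubiquitin and, on a parallel blot, the target. Expect a ladder or smear above the unmodified protein. Include control IgG and knockdown or knockout cells, and use a light-chain-specific secondary if heavy chain interferes.

For confirmation, express His-tagged ubiquitin, lyse in 6 M guanidine without EDTA, capture on nickel resin, wash in 8 M urea, and blot for the target. Include cells lacking His-ubiquitin. If signals are weak, tandem ubiquitin-binding entity beads offer sensitive enrichment. Collapse of the smear after treating washed immunoprecipitates with USP2 verifies that it is ubiquitin.

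Quantify the whole smear from unsaturated images, subtract background, divide by recovered target, and normalise to unstimulated vehicle. Compare stimulated with unstimulated cells separately with and without inhibitor, early enough that target levels are similar, and show individual values from at least three independent experiments.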